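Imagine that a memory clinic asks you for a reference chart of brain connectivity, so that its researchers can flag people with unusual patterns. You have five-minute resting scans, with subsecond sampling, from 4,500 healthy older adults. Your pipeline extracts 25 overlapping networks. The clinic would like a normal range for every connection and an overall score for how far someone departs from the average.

Now, what sets the width of those ranges? Partly, your model does. Give a sprawling network just one time course and you probably mash distinct signals together, making false connections that vary between healthy people. Your chart would record that as normal variation.

So first run stochastic PROFUMO at 100 and 150 modes. The big networks stay, their parts get overlapping modes, and people's matrices become sparser and much more alike, short scans notwithstanding.

Then count what you really got, in the group and in individuals, ignoring empty maps and artefacts. Classic PROFUMO can hand back just 40 or so. Newer software may not fix that by itself, so use everyone, smooth evenly to about 5 mm, and leave out subject-level SVD.

Take partial correlations with a Tikhonov parameter of 0.01, apply atanh, and choose between fits by cross-validated prediction of a spare trait. Only now calculate each edge's mean and spread, and score departures.

Could the group prior be making everybody look normal? Possibly. Regress out fresh time courses without it, and see whether half a scan still identifies its owner.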